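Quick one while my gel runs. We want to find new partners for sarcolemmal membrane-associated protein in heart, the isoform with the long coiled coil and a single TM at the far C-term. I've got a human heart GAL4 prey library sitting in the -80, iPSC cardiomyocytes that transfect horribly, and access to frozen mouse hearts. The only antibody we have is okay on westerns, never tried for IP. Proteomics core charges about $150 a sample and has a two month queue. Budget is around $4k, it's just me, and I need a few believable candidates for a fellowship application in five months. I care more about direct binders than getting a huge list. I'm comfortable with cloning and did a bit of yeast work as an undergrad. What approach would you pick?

I'd screen your GAL4 library with two SLMAP baits, one full-length and one cut just before the transmembrane helix. Two-hybrid favours direct binders and avoids your untested antibody, poor transfection and the core's queue. Tail-anchored proteins can work in GAL4 assays, and removing the anchor can lose partners that need it for binding or positioning. Whether SLMAP's do is uncertain, so use both.

Clone full-length SLMAP through its native stop codon, the whole cytoplasmic region and two overlapping coiled-coil fragments into pGBKT7, assuming your library is compatible. Check expression by Myc blot and autoactivation against empty prey, adding 1 to 10 mM 3-AT if HIS3 leaks. SLMAP self-associates, so an SLMAP prey makes a useful positive control. Titre the library now, since a dead stock is your likeliest delay.

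Screen the full-length bait, if it passes these checks, and the best anchorless one, by mating if the library is already in yeast, aiming for at least a few million diploids or transformants each. Select on -Leu/-Trp/-His, then restreak without adenine too. Sequence 50 to 100 inserts and retest rescued plasmids against both baits, empty vector and an unrelated coiled-coil bait. That last control matters because heart libraries are full of sticky myosin and tropomyosin fragments. Anchors can be sticky too, so also test full-length hits against an unrelated tail-anchored bait, such as cytochrome b5. Favour genes recovered as independent, overlapping, in-frame clones.

Take the best three to five into tagged co-IP with full-length SLMAP in HEK293T cells, tagging its N-terminus. Then test your favourites by pull-down with purified fragments (keeping the anchor, in detergent, if the hit needs it), which is what supports calling them direct. Allow one month for baits, six weeks for screening and two months for validation, with roughly $1,500 for screening and sequencing and $2,000 for follow-up.

Two-hybrid may still miss multipass membrane partners, and phosphorylation-dependent FHA ligands if your isoform has that domain. If the baits behave badly, fall back on a GST-SLMAP pull-down from mouse heart lysate. Three replicates plus three controls cost about $900, but will include indirect partners, and you'd need to submit by week six. Try your antibody in one heart IP meanwhile, since an endogenous co-IP would strengthen the application considerably.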